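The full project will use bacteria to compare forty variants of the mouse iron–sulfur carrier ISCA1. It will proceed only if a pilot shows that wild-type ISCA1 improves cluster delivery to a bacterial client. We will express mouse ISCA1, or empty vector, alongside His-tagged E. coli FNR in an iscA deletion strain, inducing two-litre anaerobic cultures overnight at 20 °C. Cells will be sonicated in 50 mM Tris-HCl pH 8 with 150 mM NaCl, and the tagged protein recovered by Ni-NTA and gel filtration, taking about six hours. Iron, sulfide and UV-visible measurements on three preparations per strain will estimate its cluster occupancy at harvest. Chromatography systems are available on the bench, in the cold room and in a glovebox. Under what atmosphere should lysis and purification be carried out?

We want the occupancy at harvest, so we need the clusters to survive six hours of handling. FNR is an oxygen sensor: in air its [4Fe-4S] cluster converts to a [2Fe-2S] form within minutes and is then lost more slowly. Sonication mixes air in efficiently, and nothing in our Tris and salt removes oxygen. The cold room would slow the damage, but hardly enough over that time.

Could we accept some loss because both strains receive the same treatment? That would require the same fraction to survive in each, with enough left to measure. Both could instead fall close to zero, and we would abandon forty variants on a false negative. Our lysates also differ, because only one contains ISCA1, which might protect or repair damaged clusters until the column separates it from FNR. We could then mistake an effect in the tube for delivery in the cell. Three preparations would simply repeat that bias, and iron, sulfide and spectra would all describe the same damaged protein. Reconstituting afterwards would erase the difference we came to measure.

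Now let us ask whether excluding oxygen could mislead us. ISCA1 might still transfer some clusters in an anaerobic lysate, but lysis dilutes the components, we add no iron, sulfur source or reductant, and air would be no remedy. Nickel resin might remove a little iron, but tagged FNR can retain its cluster through anaerobic affinity purification, and we have no EDTA in the buffer. Neither concern argues against the box. The remaining exposure comes from the journey there and from oxygen carried in with our materials.

We can therefore choose with high confidence to do both lysis and purification in the glovebox, under nitrogen or its usual nitrogen and hydrogen mixture, at a typical oxygen level below about 2 ppm. We should harvest in sealed bottles filled anaerobically, and equilibrate the columns beforehand with thoroughly deoxygenated buffers.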